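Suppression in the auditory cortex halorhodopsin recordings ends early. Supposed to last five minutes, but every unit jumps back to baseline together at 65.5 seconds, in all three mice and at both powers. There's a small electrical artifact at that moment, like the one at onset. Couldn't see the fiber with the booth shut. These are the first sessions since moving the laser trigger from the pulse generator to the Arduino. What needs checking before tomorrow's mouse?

This is almost certainly a 16-bit limit in the Arduino timing, switching the laser off. An unsigned 16-bit integer tops out at 65,535, which in milliseconds is your 65.5 seconds. The matching artifact and simultaneous recovery both fit the trigger dropping.

Look for any time value stored as an int, unsigned int or word, all 16 bits on an Uno or Mega, including function arguments and library parameters. Make them all unsigned long, write the duration as 300000UL, and end the pulse when millis() - startTime >= duration. Simply truncating 300,000 to 16 bits would give about 37.9 seconds, so look especially for a counter wrapping or a duration being capped.

Test it today without a mouse. Run the old sketch with a scope on the trigger line and a power meter at the fiber to reproduce the cutoff, then confirm that the corrected version holds for the full 300 seconds, several times running. If the trigger stays high but the light dies, check the laser driver's settings. If it isn't fixed by tonight, go back to the pulse generator.

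Tomorrow, split the trigger into a spare acquisition channel so every recording shows what the laser was told to do. Your three existing datasets are still usable as 65.5-second silencing experiments, though you have yet to learn whether suppression holds for five minutes.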